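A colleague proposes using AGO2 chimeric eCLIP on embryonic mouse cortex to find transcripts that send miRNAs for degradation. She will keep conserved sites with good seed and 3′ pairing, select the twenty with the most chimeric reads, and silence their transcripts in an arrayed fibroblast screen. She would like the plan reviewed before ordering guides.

Real triggers yield anything from few chimeras to many. In embryonic mouse AGO-CLASH, counts poorly separate the conserved, well-paired sites that work in fibroblasts from those that don't, and she should anticipate the same with eCLIP.

Outcomes aren't uniform across labs, so she should inspect her known triggers' ranks. Ordering by 3′ pairing energy is a sensible first choice, though not an established improvement. I recommend enriching for her miRNAs, keeping her filters, choosing the most negative energies even where reads are sparse, and confirming silencing hits by deleting the sites.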